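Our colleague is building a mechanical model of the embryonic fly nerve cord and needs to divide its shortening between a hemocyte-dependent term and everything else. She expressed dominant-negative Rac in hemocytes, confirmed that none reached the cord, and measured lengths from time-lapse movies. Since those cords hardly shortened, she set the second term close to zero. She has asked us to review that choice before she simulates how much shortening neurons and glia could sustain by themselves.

Refit that term using embryos in which hemocytes have been eliminated. Dominant-negative Rac leaves the cells alive in the head, where they go on laying down collagen IV. This brings gut herniation, cord distortion and a more complete arrest than absence of the cells causes. The present fit credits that extra harm to normal hemocyte function, so the simulations would understate what the remaining tissues can do.

1. Obtain a serpent allele that prevents hemocyte formation, or cross an early hemocyte-specific GAL4 line to UAS-hid, which will need its own validation. Include a cord marker independent of GAL4 and a marked homolog for recognizing control siblings.

2. Stain a parallel collection at stages 13–14 and at a later stage. Count hemocytes over the entire embryo, since an empty cord says nothing about the head. Ideally, confirm that collagen IV is low on the cord and has not built up anteriorly. If cells remain, increase expression or label the depletion as partial, which probably understates dependence.

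3. Score herniated guts and kinked or severed cords before and during imaging. Give their frequencies and analyze those embryos apart from the main fit.

4. Record tail position and cord length every few minutes from stage 15. At matched ages, compare the fast tail-to-head phase, lasting about three hours, and the slower symmetric phase, lasting about nine.

5. Compute S = (initial length − final length)/initial length. Fit the model so that switching off hemocytes leaves S(depleted)/S(control) of normal shortening. The dependent share is one minus that ratio.

That share should not be labeled as collagen alone, because removal also abolishes functions such as corpse clearance. Nor can the old value simply be rescaled, since the evidence is sparse and supports only the direction of the error. Running the model with each dataset will show how much her predictions change.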